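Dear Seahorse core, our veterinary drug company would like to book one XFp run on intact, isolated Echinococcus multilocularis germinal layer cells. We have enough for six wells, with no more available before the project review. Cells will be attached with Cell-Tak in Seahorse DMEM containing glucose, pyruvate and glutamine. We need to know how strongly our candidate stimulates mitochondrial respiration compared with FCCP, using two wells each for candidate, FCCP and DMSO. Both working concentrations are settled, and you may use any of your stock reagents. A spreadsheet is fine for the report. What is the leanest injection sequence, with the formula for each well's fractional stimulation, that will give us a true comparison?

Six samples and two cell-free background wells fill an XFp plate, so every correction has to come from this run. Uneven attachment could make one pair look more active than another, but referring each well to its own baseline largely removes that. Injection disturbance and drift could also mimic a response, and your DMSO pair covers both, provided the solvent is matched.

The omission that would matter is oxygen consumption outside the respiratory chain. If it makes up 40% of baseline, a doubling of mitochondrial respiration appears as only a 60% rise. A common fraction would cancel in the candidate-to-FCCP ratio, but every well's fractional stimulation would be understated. Would the usual rotenone plus antimycin A finish really measure that component in a cestode? It does so only if it shuts down the chain, and that expectation is borrowed from mammalian cells. Without inhibition, baseline minus residual would be near zero in the DMSO wells and negative in stimulated ones, making the corrected fractions meaningless.

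One could learn whether this happens only by trying the inhibitors against vehicle. The limited experimental data on intact germinal layer cells indicate that they can ignore both drugs yet respond to uncouplers, for reasons not established. With no second batch, the calculation should not depend on that block.

Leaving the correction out may understate each mitochondrial rise, but the comparison you need survives because the common fraction cancels. Oligomycin is unnecessary for that comparison.

Use one injection of candidate, FCCP or matched DMSO, with three readings before and after. Each well's fractional stimulation is (treated − baseline)/baseline, with no residual subtracted. Subtract the DMSO mean and divide candidate by FCCP. Check that baselines stand well above the cell-free wells, and state that the mitochondrial share remains undetermined.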